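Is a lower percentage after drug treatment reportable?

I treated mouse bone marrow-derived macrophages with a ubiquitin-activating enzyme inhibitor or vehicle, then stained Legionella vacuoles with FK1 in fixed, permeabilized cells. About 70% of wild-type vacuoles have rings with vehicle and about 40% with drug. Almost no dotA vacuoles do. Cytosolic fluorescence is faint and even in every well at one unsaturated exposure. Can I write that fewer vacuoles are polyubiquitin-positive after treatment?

A hasty count could mistake hidden rings for missing ones if the treated cells had brighter cytosol, because FK1 labels polyubiquitin there as well. Yours is faint in every well, and wild type remains distinct from dotA. Nothing is obscuring the rims, so your reading is right.

Finish in the ordinary way. Pick vacuoles by bacterial and membrane markers, set the cutoff from dotA, and score at least 100 per condition per replicate. Compare the percentages across independent experiments and report the decrease with its uncertainty.

Intact-cell scoring normally serves for these macrophages and for U937 cells, with something like 55–80% of wild-type vacuoles positive, so your vehicle value is unremarkable. Staining vacuoles isolated from a postnuclear supernatant becomes necessary when bright cytosol conceals the positive control. You can skip it here.

If you change hosts, recheck the background and both controls in intact cells first. Findings on masking in U937 differ from lab to lab, and whether it happens in Drosophila Kc167 cells is still an open question.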